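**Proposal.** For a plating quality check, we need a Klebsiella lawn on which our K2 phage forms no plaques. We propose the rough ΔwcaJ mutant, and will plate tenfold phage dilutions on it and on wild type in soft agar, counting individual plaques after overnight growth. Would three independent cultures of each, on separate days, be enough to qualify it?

**Review.** A single deletion is serving as a negative, and such strains can retain enough of the missing function to mislead. In some laboratories, though not all, ΔwcaJ keeps large polysaccharide and adsorbs most phage within an hour, probably through that material. Anyone claiming capsule-independent binding should therefore check a polysaccharide gel and compare mutants early and late.

That error requires an inference about attachment, however, and you make none. You need a lawn without plaques, and you are counting plaques directly. The mutant could adsorb most of the phage and still serve.

Three cultures on separate days are reasonable. Run the plan as written, and if no plaques appear, report efficiency of plating as below the limit set by the largest phage input you could score.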